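Acid hydrolysis is meant to turn cellulose powder into measurable sugars. Coarse, clumped grades can survive the customary hour partly undissolved, probably because acid soaks in slowly, so glucose reads low. Milling and longer swelling improve recovery.

Catheter pieces implanted in rodents test antibiotics against attached bacteria. Intact tubes become plugged with tissue, probably excluding the drug, so it can seem useless. Splitting them exposes the bacteria. In both cases, a weak response probably reflects poor contact.

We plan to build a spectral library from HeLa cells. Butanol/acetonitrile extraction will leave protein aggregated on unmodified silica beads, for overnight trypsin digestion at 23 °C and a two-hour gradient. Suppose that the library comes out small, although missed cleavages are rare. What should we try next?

Here too a reagent must enter a compact mass, and whatever it misses goes uncounted.

| Case | Agent | Probable obstacle | Shortfall |
|---|---|---|---|
| Cellulose | Acid | Dense packing | Glucose |
| Catheter | Drug | Tissue plug | Killing |
| Beads | Trypsin | Aggregation | Identifications |

Change the digestion first. Missed cleavages describe only recovered peptides, so they can favour the method that finds the fewest proteins. Unlike cellulose, these beads have a remedy that takes less time. Shake them with heat-stable rapid trypsin in its buffer, at 1:10 enzyme:protein and 60 °C for 40 minutes. Expect roughly a quarter more proteins, though the evidence is limited to one cell line, and judge by identifications and sequence coverage.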